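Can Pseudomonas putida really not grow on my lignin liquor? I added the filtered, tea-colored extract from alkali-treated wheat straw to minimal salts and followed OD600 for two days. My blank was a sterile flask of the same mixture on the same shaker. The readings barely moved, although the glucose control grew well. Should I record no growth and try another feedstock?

You cannot tell yet. If your cells remove color, that loss can cancel their turbidity, and a sterile flask will miss it. Clostridium thermocellum can fade poplar hydrolysate enough to push OD600 below zero. That does not establish fading in your system, so test it.

Rerun the flasks. At time zero and each sampling, read the culture against water, spin it, and read its supernatant the same way. Subtract the second value from the first. If this difference climbs beyond replicate scatter, score growth. Check flat or marginal results with cell counts before switching feedstocks.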